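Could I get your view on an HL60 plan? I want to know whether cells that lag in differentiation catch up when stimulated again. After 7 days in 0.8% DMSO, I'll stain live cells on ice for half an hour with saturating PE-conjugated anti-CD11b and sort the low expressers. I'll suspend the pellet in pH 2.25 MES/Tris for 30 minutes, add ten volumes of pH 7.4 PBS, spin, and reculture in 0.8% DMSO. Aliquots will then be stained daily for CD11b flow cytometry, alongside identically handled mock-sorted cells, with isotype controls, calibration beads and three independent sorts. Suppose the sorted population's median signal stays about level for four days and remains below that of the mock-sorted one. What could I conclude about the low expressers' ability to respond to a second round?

Acid stripping works by disrupting antibody binding, and live cells tolerate it because the exposure is brief, usually seconds to a few minutes. Leftover PE doesn't worry me much, since that pH should both release the antibody and largely destroy its fluorescence. The half hour does. At pH 2.25, that is long enough to acidify the cytoplasm, denature proteins and damage membranes. I'd expect most or all of your HL60 cells to die, and adding PBS afterwards won't rescue them.

Would you notice? Dead cells can persist as cytometer events for days and still bind antibody, and you haven't included a viability dye. The beads and isotypes won't establish that anything is alive. The mock-sorted cells get the same acid, so they could be equally dead and still stain more brightly, simply because they began with more CD11b. A flat median below the control is just what that could look like, in all three sorts.

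So you couldn't conclude anything about their ability to respond again, because the likeliest explanation is that the wash killed them.

I'd check whether the intended time was 30 seconds. Then pilot a cold, isotonic strip of 30–60 seconds with immediate neutralisation, measuring residual PE and next-day survival, or skip stripping and take a fresh baseline after sorting. Add daily live counts and a viability dye, and confirm that previously untreated cells still induce CD11b after the same handling.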